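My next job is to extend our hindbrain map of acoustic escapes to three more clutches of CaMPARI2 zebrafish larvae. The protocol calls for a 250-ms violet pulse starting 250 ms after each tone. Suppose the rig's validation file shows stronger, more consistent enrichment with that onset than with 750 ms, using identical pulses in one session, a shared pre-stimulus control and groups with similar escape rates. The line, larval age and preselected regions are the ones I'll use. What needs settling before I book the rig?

The onset is the setting I would normally question. With larval acoustic escapes, it's tempting to illuminate promptly because the movement can be over within 200 ms. Yet a 250-ms pulse beginning at 250 ms can leave a weaker, more variable hindbrain map than the same pulse at 750 ms. With nothing else to go on, I would start at 750 ms.

However, results differ between labs, which is why that default comes with a check: give separate groups the two onsets in one session, normalize to the same pre-stimulus control, and keep whichever does better in regions picked in advance.

Our validation file is exactly that check. It covers my line and my target regions, the light dose is matched, and the groups escape at similar rates. If it favors the early pulse for both strength and consistency, it applies to my preparation more directly than any general default does. I'll keep the 250-ms onset for all three clutches and book the rig.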